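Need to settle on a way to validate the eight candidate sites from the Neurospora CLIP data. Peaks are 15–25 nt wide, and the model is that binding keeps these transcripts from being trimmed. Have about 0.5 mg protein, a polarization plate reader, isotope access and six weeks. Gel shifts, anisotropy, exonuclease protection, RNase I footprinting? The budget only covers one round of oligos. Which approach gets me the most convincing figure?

I'd use exonuclease protection, backed by gel shifts on the same RNAs. It directly tests the trimming model, and a stall band that disappears when the site is mutated makes the strongest figure.

I'd order sixteen unlabelled RNAs of about 45–50 nt, a wild type and mutant for each site, changing three or four bases at the motif or crosslink. Assuming trimming is from the 3′ end, each needs about 15 unstructured nucleotides downstream for RNase R loading, so I'd check folding first. If money is short, mutants for the best three sites will do. For those three, also order pairs ending 0–1 nt after the site, since a tail can let PNPase, your fallback, displace the protein.

Weeks one and two after delivery go to 5′ labelling with ³²P and gel shifts, using about 0.1 nM RNA and 1 nM to 2 µM protein. Weeks three and four go to protection: prebind for 20 minutes at ten times the Kd, add just enough RNase R to clear naked RNA in five minutes, and run a 30-minute time course on a 15% urea gel. Protein-only and enzyme-only lanes are essential, and 0.5 mg covers everything comfortably.

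If RNase R pushes through, I'd try PNPase on the tailless pairs, scoring full-length survival. Some proteins do stall it on tailed RNA, so check both forms. Next I'd try RNase I footprinting, which maps coverage without requiring a barrier. Anisotropy is better for complexes that fall apart in gels, so I'd add one fluorescein-labelled site to the order and use the other RNAs as competitors.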